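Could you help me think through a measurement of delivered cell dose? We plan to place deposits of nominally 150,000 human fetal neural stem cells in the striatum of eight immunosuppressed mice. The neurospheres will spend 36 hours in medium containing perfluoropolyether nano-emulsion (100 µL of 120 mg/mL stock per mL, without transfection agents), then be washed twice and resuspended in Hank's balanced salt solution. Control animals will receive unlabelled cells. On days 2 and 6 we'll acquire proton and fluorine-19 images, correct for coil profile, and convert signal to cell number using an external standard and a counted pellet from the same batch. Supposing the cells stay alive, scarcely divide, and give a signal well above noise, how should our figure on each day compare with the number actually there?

Fluorine signal is proportional to the amount of label, and brain has essentially no background. Your counted pellet gives the mean fluorine per cell, so the conversion holds as long as the grafted cells keep that load.

Could they shed enough by day 6 to matter? Perfluoropolyether is not metabolised and is practically insoluble in both water and membrane lipid, so it sits in intracellular vesicles and does not leak out like a small dye. The main way for label and cells to part company is cell death, which leaves droplets in the tissue or in phagocytes, and you have stipulated survival. With little division, there is also little dilution per cell. Slow export from living cells should be minor over six days, and released droplets would have to leave the deposit before its signal fell.

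Your figure should therefore match the number actually present on both days, within measurement error, and change little between scans. It may be below the nominal 150,000, because some cells usually stay in the syringe or reflux during injection.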